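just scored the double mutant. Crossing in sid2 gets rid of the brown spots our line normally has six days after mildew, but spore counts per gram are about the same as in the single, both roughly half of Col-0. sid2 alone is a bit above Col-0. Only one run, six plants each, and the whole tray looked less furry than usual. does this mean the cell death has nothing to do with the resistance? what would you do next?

Not quite. It suggests that the visible spots need SID2 and that much of the resistance doesn't, which may well hold up. But one light infection with six plants could easily hide a partial loss of resistance, and losing brown spots doesn't rule out microscopic cell death. Light inoculum can also delay and reduce late necrosis, so the single may not have shown its full resistance.

I'd do the following next:

- Repeat all four genotypes twice more, with 10 to 12 plants each, randomised within trays. Use fresh, heavier inoculum, about 100 conidia per square millimetre, shake the source plants the day before, and check deposition on a slide.
- Stain with trypan blue at about days three and seven, including uninoculated leaves. This is the quickest check for dead cells under colonies in the double.
- Count conidiophores per square millimetre at day seven, or about three days after the single's spots appear, including necrotic fields. Keep per-colony counts on a lightly inoculated set as a comparison, though alone they can miss late resistance. Record rosette weights, since size and necrosis can distort spores per gram.
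- Analyse log counts with run as a block and test the interaction between your mutation and sid2. The key comparison is double versus sid2 against single versus Col-0, with a confidence interval on the difference.

If the double stays equally resistant without detectable dead cells, you can say that cell death is largely dispensable. If small lesions remain, you have only removed their spread or browning. If resistance weakens under good infection, salicylic acid contributes, though not necessarily through cell death. A pad4 or eds1 cross is worth starting now, since those also affect defence that doesn't need SID2.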